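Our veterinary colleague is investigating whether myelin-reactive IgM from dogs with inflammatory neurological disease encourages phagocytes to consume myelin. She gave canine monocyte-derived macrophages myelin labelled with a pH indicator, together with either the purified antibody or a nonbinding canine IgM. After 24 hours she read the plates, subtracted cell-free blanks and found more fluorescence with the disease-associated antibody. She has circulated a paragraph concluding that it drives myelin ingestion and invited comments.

The data show a gap between two IgM treatments, but not which treatment moved. Nonbinding IgM can dampen myelin uptake over a day, so the same gap could appear if her antibody had no effect at all. Cell-free blanks cannot resolve this, as they say nothing about normal ingestion. This concern rests on one laboratory's microglial work with one control reagent, and she will need to check it in dog cells.

The essential repair is to include macrophages given myelin and vehicle beside both antibodies on every plate. I recommended the following rerun.

1. Dialyse both IgMs into one preservative-free buffer and use that buffer as the vehicle. If wells allow, test each at 20 and 80 µg/mL.
2. Include 0.5% serum with its complement intact, since enhancement may depend on it.
3. Read at two-hour intervals through 24 hours, remove background and take the area under the curve. Perform at least three independent experiments.
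4. Within each, divide test by vehicle, control by vehicle, and test by control. Build confidence intervals from the logged values and present all three ratios. With several doses, ask whether each antibody's slope, normalized to vehicle, differs from zero.
5. Conclude that ingestion rises only if the test-to-vehicle interval is entirely above 1. Attribute the rise to this particular antibody only if the test-to-control interval is also above 1. If just the latter holds, her claim is unsupported, and a low control-to-vehicle ratio would explain the original gap.

Should the control differ from vehicle, she ought to try another nonbinding IgM. A real enhancement should weaken with Fc blockade and be lost when unrelated membranes replace myelin. She can corroborate it by blotting lysates for CNPase, again with both controls. Cytochalasin D would not rescue the present claim, because it blocks ordinary and stimulated ingestion alike.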